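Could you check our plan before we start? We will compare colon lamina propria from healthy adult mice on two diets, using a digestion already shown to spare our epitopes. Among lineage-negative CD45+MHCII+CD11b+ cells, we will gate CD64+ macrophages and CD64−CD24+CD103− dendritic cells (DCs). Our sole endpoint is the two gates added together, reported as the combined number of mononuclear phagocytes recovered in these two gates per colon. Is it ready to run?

Most people would ask about enzymes clipping the markers, but your digestion is known to leave them intact.

More interesting is that one marker decides each cell's name. In unfamiliar surroundings, such a test can admit strangers and swell the count, much as PCR primers meant for one diatom genus pick up another in Arctic water. That happens here too. The colon has CD14+CD26− macrophages that lack CD64 and land in the DC gate, and separating them from real DCs takes CD14 and CD26 together.

For this to mislead you, however, your answer must depend on which of the two names a cell receives. You are adding the gates. A macrophage filed as a DC is still a mononuclear phagocyte and is still counted once, so moving it would leave your total unchanged. Run the panel as written and report the sum as planned.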